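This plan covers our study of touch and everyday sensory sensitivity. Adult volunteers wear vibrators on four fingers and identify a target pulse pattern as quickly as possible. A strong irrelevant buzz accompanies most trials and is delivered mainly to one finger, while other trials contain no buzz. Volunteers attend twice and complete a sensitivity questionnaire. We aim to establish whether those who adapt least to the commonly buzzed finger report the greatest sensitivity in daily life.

The primary analysis will separate learned suppression from how much the buzz captures attention. Someone who is barely disturbed has little to suppress, so an unadjusted association with sensitivity could simply reflect distractibility.

A hierarchical model with correlated participant effects will include sensitivity (Y) and correct response times from all three conditions. Suppression (S) is the other-finger mean minus the common-finger mean. Capture (C) is the other-finger mean minus the no-buzz mean. Joint modelling accounts for the noise these contrasts share. Each posterior draw will yield the raw correlation and r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)], both summarised with credible intervals.

Because apparent stability can depend on a few unusual volunteers, we will plot odd against even scores and first against second visits. Squared minimum covariance determinant distances over 13.8 will define outliers. We will estimate retest reliability, split-half reliability (thousands of within-condition splits, corrected with 2r/(1+r)) and both correlations before and after removing them. Only an association withstanding adjustment and removal will be attributed to learning.

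These precautions derive mainly from visual search. Our S–C correlation and reliability estimates will show how much they matter for touch.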